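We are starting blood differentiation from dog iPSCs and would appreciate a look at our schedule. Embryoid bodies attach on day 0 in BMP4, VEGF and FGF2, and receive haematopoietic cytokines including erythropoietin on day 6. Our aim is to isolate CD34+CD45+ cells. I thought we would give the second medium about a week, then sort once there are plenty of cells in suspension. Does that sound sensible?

Bring the sort forward to day 7. These apparently primitive progenitors arise with the very first round cells, around days 6–7, so they do not need a week in the new medium. By day 9 they may be gone, even though the suspension keeps getting denser with increasingly erythroid cells. Lines could differ, and few have been characterised, so first measure CD34 and CD45 every day from day 5 through day 9. Pick the day giving the most live double-positive cells per well, and scale up with additional wells.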